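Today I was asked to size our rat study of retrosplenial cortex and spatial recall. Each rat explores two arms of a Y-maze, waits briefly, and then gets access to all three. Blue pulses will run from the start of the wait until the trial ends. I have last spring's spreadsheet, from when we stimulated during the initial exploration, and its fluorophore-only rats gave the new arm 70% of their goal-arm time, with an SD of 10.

My first impulse is to enter 70%, since these controls have no opsin. But those rats were never scored with the laser flashing. In mice, light spanning the wait and test can erase control preference even though sampling light leaves it intact, possibly through distraction. Support for this is slim and may not extend to rats, so I'll pencil in 50–55% and check.

That choice dominates the answer. For 80% power at two-sided 5%, each group needs about 16 × SD²/D² rats, where D is the control margin above 50 multiplied by the fraction stimulation removes. Even assuming total removal, moving from 70% to 55% takes me from 4 rats to 64. At 50%, there is nothing to remove.

I'll shield the implants, habituate the rats to flashes elsewhere, and pilot separate tethered, opsin-free groups with no light, the old timing, and the new timing. Only a clear preference under the new timing will justify a final sample size. Otherwise I'll propose rewarded alternation, accepting that it asks a slightly different question.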